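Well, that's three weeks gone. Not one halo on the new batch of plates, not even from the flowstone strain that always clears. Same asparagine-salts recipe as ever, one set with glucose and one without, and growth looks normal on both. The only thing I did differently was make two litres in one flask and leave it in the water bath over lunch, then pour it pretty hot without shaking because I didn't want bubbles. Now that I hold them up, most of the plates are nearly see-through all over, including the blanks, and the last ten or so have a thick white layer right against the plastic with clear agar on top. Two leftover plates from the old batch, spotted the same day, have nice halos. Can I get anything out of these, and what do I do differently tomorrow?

Your carbonate settled in the flask over lunch, so most plates got almost none. In the last ten, it sank through the hot agar, away from the colonies. The old plates show that the strains spotted there still clear.

Keep the growth observations, but don't score anything as negative. Check beneath colonies on the last ten for thinning. After subculturing, try bromocresol purple on the clear plates against a blank. Yellow suggests acid production, though it doesn't prove dissolution.

Tomorrow, split the medium into 500 mL lots with stir bars, cool to 45 to 50°C, resuspend fully and stir gently between pours. Pour onto a cool bench and briefly flame any bubbles. Check that the first and last plates are equally cloudy before spotting, and include your flowstone strain.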